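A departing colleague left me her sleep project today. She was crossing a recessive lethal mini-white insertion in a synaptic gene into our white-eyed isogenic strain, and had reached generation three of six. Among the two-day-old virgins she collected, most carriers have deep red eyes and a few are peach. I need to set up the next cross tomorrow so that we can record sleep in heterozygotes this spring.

The natural first move is to take the red females and check lethality later. But peach could be our allele, newly separated from a darker insertion that is also lethal. A change in target mRNA would not settle it either, because the wrong line can have abnormal expression too.

Tomorrow I will mate red and peach females singly. After they lay, I will genotype each with one primer in the element and another in the adjoining gene. Whichever lines amplify will continue until they give just one pigmented shade, and I will retest them before recording sleep.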